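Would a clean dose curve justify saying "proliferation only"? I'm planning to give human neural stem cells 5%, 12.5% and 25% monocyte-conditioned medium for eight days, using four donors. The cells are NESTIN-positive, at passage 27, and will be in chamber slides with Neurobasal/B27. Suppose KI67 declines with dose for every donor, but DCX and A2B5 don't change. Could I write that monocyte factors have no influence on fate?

Look at what stays constant across all those wells. You vary the stimulus, but the responding cells always have the same background. If that background prevents a particular response, more doses and more replicates simply reproduce its absence, however well another readout behaves.

All four donors would be tested against one basal medium and one ageing stock. Their agreement would support an effect on division, but "no influence on fate" could be the same false negative four times over. NESTIN doesn't help, because cells can retain it after their responsiveness has declined.

Both of your constants are suspect. In Neurobasal/B27, conditioned medium can lower KI67 without the rises in DCX and A2B5 that appear in KnockOut DMEM/F-12 with the same supplement. By passage 27, the A2B5 rise may be gone even in a suitable base. These effects are unexplained, and may differ between lines.

Before writing that sentence, go back to a vial below passage 10. Split it between Neurobasal and KnockOut DMEM/F-12, each with 2% B27, and repeat the dose series from one conditioned batch, with cell-free controls and a known differentiation inducer. If the markers rise in just one base, report a medium-dependent response. If the inducer works in both and conditioned medium works in neither, your null is credible.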